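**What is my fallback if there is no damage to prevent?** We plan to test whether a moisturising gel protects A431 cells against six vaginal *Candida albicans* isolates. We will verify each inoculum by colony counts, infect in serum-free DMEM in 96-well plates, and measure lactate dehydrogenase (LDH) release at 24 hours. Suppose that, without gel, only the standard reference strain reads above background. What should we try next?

**Best answer:** Most people would suspect dead or miscounted yeasts, but your colony counts will cover that.

Notice instead that strains of different origins all face one condition, chosen for another purpose. Such a condition flatters those it happens to suit and conceals what the rest can do. In medaka fish eggs, one DNA construct yields ordinary amounts of protein when injected at the customary site, the cytoplasm, but far more in the yolk, possibly because its promoter is especially active around it.

Your customary choice is DMEM, which is there for the human cells. Damage requires hyphae, and although the reference makes them readily, most vaginal isolates remain yeasts or short germ tubes in serum-free DMEM. You could discard six useful isolates as harmless, reassured by a working positive control.

Change to serum-free, phenol red-free RPMI-1640, in which most such isolates filament and cause measurable damage. Serum-starve confluent cells overnight in RPMI, and use the new medium for both the wells and the yeast suspension. Add one yeast per 100 cells for 24 hours. Don't rescue DMEM with serum, which adds background LDH and produces hyphal clumps. Expect roughly 10–30% of the reference's damage, and confirm that your isolates reproducibly exceed background before bringing in the gel.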